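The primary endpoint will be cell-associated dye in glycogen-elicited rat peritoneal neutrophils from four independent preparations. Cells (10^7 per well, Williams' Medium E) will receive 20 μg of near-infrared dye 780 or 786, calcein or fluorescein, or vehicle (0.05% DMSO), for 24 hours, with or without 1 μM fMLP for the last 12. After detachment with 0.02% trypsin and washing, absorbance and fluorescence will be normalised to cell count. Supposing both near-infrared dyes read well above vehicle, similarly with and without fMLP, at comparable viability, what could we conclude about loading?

Your endpoint is how much dye stays with the cells, so the useful test of any concern is whether it changes that reading. Accumulated dye could blunt or exaggerate neutrophil responses to fMLP. However, even complete loss of responsiveness would leave the cells demonstrably labelled. It would matter if you claimed that they function normally, or that uptake is independent of confirmed activation, but you need neither claim to establish loading.

Neutrophils also undergo appreciable apoptosis over 24 hours, and damaged cells can take up dye differently. Comparable viability and normalisation to cell count make it unlikely that unequal death is concealing a large fMLP effect. Dead cells would have to carry most of the signal to overturn the result, which is mainly a concern if viability is low throughout.

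Finally, some dye could be carried over or sit on the surface. Washing should remove most free dye, and lipophilic near-infrared cyanines readily enter cells, so carryover is an unlikely explanation for a strong signal. Membrane-bound dye still counts as cell-associated, although bulk readings cannot locate it.

You could conclude that both 780 and 786 load these elicited rat neutrophils under your conditions and remain through detachment and washing. Added fMLP is not required, and 1 μM during the last 12 hours makes no evident difference to the final load. Since the cells are already primed by elicitation and have had 12 hours of dye beforehand, this does not describe initial uptake rates or resting blood neutrophils.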